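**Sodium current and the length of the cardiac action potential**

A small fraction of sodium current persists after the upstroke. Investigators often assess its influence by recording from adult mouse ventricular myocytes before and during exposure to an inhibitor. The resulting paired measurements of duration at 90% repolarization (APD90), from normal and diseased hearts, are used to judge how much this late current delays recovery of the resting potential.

Make a separate prediction for each inhibitor, because APD90 reflects everything a compound acts on. At 1 Hz and 35–37 °C, 30 µM ranolazine lengthens the mouse action potential even as it reduces late current. Reasoning from the loss of inward current thus gives the wrong sign. Nor does the scarcity of IKr in mice make ranolazine selective. Other potassium currents may be blocked, although the mechanism is unknown.

Test the role of late current with 10 µM eleclazine, which is more selective. Treat normal cells as well as diseased ones, and expect both to shorten, since even basal late current appears to affect repolarization. Verify inhibition under voltage clamp at the same concentration. Express each cell's response as 100 × (treated APD90 − initial APD90)/initial APD90, and compare it with vehicle recordings of equal length. When two confirmed blockers give opposite signs, suspect extra targets for the one that prolongs.

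These expectations rest on little evidence, so establish their size in preliminary recordings. They may fail at other doses, at faster rates or in whole hearts, and should not be applied to humans.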